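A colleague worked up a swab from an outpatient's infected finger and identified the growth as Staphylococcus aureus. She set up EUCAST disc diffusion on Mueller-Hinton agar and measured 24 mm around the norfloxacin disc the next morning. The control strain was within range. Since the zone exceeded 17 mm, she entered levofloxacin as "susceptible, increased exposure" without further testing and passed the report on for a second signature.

A passing norfloxacin zone deserves a second look when the species normally gives very large zones. Staphylococcus pettenkoferi, for example, typically measures about 36 mm, so a levofloxacin-resistant isolate can shrink to the low or middle twenties and remain above the cutoff. In that organism, a reading of 24 mm would be a reason to hold the report and measure the levofloxacin MIC.

This isolate, however, is S. aureus. The screen is well validated in that species, and 24 mm is an ordinary zone for it. There is no large drop from the usual diameter hidden behind the pass. The control was acceptable, and nothing about this superficial infection calls for extra testing.

My colleague's interpretation is therefore right. A zone of at least 17 mm supports reporting levofloxacin as "susceptible, increased exposure", which is the category she chose. An MIC would add cost and a day's delay with little prospect of changing the answer. The report can be countersigned and released as written.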